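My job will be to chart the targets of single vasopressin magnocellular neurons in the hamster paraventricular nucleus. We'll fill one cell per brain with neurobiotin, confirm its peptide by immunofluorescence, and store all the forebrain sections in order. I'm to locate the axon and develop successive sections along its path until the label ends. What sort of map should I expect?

Filling an oxytocin neighbour by mistake is the usual fear, but the immunofluorescence will identify the cell. More troubling is that my first find decides where I look afterward. A search steered that way tends to confirm a single route, because evidence for others stays in material that nobody examines.

I'd probably pick the conspicuous lateral axon and draw a tidy line toward the median eminence. Any independent central projection would be taken for a dendrite or left in the stored sections.

The corresponding rat neurons can have several axon-like processes arising from the soma and proximal dendrites. Whether hamster cells do is something I'll have to check.

So I'll inventory all origins at 100×, confirm them through focus, and classify each process by its entire course. I'll screen alternate sections outward in both directions, then develop those between, inspecting the ventricular border, preoptic area, amygdala and lateral habenula. Label ending at the stria medullaris, fornix or internal capsule may resume farther on, so I'll search there and mark such links as inferred. The map will carry separate minimum counts for independent axon-like processes, collaterals and ambiguous beaded processes.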